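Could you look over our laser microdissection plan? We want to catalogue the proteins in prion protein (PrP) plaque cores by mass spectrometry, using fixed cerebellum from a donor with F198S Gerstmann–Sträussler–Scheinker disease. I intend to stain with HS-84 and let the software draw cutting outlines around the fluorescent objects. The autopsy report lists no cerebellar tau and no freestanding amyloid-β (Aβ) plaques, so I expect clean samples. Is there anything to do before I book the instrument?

Draw your cutting outlines from thioflavin S, and confirm them with antibodies. In F198S cerebellum, HS-84 and pFTAA can leave true PrP cores unlit while the material around them glows. Your software could collect mostly that material, which is probably Aβ. The autopsy findings do not exclude such rims.

1. Prepare four consecutive sections for thioflavin S, HS-84, a mid-region PrP antibody and an Aβ antibody. Terminal PrP antibodies miss the cores. Keep formic acid retrieval off both dye sections.
2. Run tissue known to bind HS-84 alongside them, so that you can recognise a failed stain.
3. Mark thioflavin-positive, PrP-positive cores without consulting HS-84, then assess core and rim fluorescence separately.
4. Trim Aβ-positive rims from the outlines, since thioflavin binds Aβ too. Expect cores around 30 µm wide, within plaques several times wider.
5. Switch to HS-84 only if it picks out those same cores.

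The Aβ assignment rests on matching staining patterns in very little material, and your donor may lack rims. Double labelling a spare section will let you check.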